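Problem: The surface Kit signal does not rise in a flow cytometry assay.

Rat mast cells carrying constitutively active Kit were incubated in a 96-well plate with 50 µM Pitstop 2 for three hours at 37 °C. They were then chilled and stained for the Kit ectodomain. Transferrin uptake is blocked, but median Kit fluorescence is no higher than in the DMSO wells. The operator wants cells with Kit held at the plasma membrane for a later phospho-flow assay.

Cause: Surface fluorescence reflects both how much Kit a cell contains and what fraction is exposed. When clathrin entry closes, active Kit appears to switch to a raft-dependent route that destroys it within about three hours. A weak phospho-flow signal could then simply mean less receptor.

Remedy: Close both routes at once.

1. Add 50 µM Pitstop 2 together with 1 µg/mL fresh, light-protected filipin for three hours at 37 °C. Include vehicle wells and wells with each drug alone.
2. Stain surface Kit, gating on intact cells.
3. Blot matching wells. Divide mature Kit (about 160 kDa, above the immature 145 kDa band) by PI3K p85, and compare with vehicle.
4. Proceed only if the combination gives surface staining and preserves the mature band. Blocked transferrin uptake proves neither.

If Kit still falls, titrate filipin while watching membrane integrity, and consider whether serum is binding the drugs. Evidence for rescue is thin and laboratories report mixed results, so verify it in your rat line with all four conditions.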